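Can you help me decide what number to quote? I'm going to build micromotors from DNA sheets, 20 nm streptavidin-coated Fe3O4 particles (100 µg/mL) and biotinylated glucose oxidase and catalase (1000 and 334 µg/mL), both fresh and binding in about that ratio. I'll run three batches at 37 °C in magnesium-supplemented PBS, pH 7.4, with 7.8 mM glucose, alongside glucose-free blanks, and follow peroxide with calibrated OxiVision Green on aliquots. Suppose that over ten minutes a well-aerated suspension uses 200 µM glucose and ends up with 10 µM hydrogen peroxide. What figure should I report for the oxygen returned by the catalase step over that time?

I'll begin with the balance. Oxidising 200 µM glucose consumes 200 µM oxygen and makes 200 µM peroxide. With 10 µM left, 190 µM has gone, and dismutation returns one oxygen per two peroxides, giving 95 µM.

If that figure proved wrong despite clean blanks, where would I look? Glucose-free blanks make no peroxide, so they can't show what destroys it. Fe3O4 can decompose peroxide at neutral pH, and I might be crediting its work to catalase. To matter, though, it would have to compete at these low concentrations. Removing about 19 µM per minute from a pool near 10 µM requires a rate constant of roughly 2 per minute. Protein-coated magnetite at 100 µg/mL would typically need hours to clear peroxide. Even a generous rough allowance of 0.02 per minute accounts for only 2 µM peroxide, or 1 µM oxygen. Fresh catalase at this loading can easily supply the required rate even if only a small fraction binds, and the buffer offers little for a peroxidase-like side reaction to oxidise.

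The other step the blanks can't see is the reaction continuing in an aliquot while the dye develops. Removing the motors promptly with a magnet or filter deals with that. The answer is also insensitive to it, since the residual peroxide is such a small term: a true value of 5 or 20 µM would give 97.5 or 90 µM oxygen.

I would report about 95 µM oxygen returned over the ten minutes, averaging 9.5 µM per minute, and describe it as calculated from the glucose and peroxide balance. That is gross return by the catalase step. The oxidase used 200 µM, so the suspension is still a net consumer of about 105 µM oxygen.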